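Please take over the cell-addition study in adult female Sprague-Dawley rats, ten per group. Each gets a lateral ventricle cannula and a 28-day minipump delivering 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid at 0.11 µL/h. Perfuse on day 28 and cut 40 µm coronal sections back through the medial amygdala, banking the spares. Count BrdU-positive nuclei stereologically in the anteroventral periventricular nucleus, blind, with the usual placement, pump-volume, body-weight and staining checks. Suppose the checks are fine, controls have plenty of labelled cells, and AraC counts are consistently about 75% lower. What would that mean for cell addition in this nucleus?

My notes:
A nucleus gets counted if it took up BrdU, incorporated enough to stain, and was present in the region on day 28. AraC is meant to interrupt that by stopping replication, but I should consider whether it could instead hide cells that were still being produced.

Both compounds are nucleosides sharing a pump, at roughly 136 mM AraC and 15 mM BrdU, so competition for transport is conceivable. However, 0.11 µL/h is diluted around a thousandfold by cerebrospinal fluid turnover, and further in tissue, which should leave the equilibrative transporters largely unsaturated. Their activating enzymes also differ, deoxycytidine kinase for AraC and thymidine kinase for BrdU. A modest loss of uptake would dim nuclei, but is unlikely to erase three quarters of a positive-or-negative count.

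Might slower replication leave cells below the staining threshold? After a brief pulse, it could. Here the label is continuously available, so any cell that finishes copying its genome does so in BrdU, however long that takes. Cells that stall or die haven't been added. If anything, stalled cells with some label would make the suppression look smaller. Repair synthesis contributes too little label to plausibly explain plentiful control nuclei.

Unequal delivery or general illness could also lower counts, but placement, residual pump volume and body weight argue against those, and both groups share the cannula injury and BrdU exposure. What remains is a limit on wording. Ventricular AraC reaches progenitors elsewhere too, and the endpoint combines birth, migration and survival. It doesn't identify where the cells arose or whether they are neurons, neither of which is needed to answer the question about addition.

I'll read this as AraC substantially reducing the addition of newly generated cells to the anteroventral periventricular nucleus, with about three quarters fewer present after four weeks. With ten rats per group, blind stereology and a consistent effect, I'm confident of the direction and reasonably confident of the size. The study goes ahead unchanged, and the spare sections stay banked.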